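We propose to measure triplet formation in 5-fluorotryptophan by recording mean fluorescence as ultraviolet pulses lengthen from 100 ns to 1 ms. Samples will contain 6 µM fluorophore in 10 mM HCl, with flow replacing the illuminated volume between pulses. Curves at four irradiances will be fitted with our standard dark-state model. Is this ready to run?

Accumulated bleaching is the obvious objection, but the flow answers it by giving each pulse fresh molecules. My concern is an ionisable fluorophore held near its pKa with few partners for proton transfer. Excitation can change a molecule's acidity, and a slow redistribution between unequally bright forms then gets fitted as dark-state kinetics.

Your carboxyl group could do this. If the analogue follows its parent, you would underestimate the triplet and might credit the fluorine. That is only a suspicion, but it needs testing first.

Ordinary tryptophan in unbuffered acid shows a fluorescence rise at about 0.5–10 µs that conceals its triplet, probably through light-driven deprotonation. HEPES or Tris at 40 mM makes it negligible, apparently through faster exchange, despite the low pH. Please add a series at 0, 10, 20 and 40 mM HEPES, each titrated to pH 2 and recorded at your highest irradiance. If the analogue shares the problem, buffer should deepen the microsecond decay. Work at a concentration where the shape has stopped changing.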